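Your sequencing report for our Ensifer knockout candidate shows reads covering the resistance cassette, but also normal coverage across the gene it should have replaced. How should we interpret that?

Most likely this is a single-crossover integrant, with the whole plasmid inserted beside an intact copy of the gene. Don't treat it as a knockout yet.

The quickest check is to map the existing reads against the parent genome plus your complete plasmid. Backbone coverage near that of the surrounding genome, with roughly doubled homology arms, supports a single crossover. Much higher backbone coverage suggests a replicating plasmid or, if E. coli reads are present, donor carryover.

Without backbone, consider a mixed culture, especially if cassette coverage is low, and restreak twice on selection. Otherwise, the cassette may have landed elsewhere, or a second gene copy may exist, plausibly on an Ensifer megaplasmid. Junction reads and the parent's coverage help separate these, and long reads will settle it.

For a single crossover with a sacB vector, grow overnight without backbone selection and plate dilutions on TY with 5 to 10% (w/v) sucrose plus the cassette antibiotic. Without sacB, passage and patch a few hundred colonies for backbone marker loss. Confirm both junctions using primers outside the arms, and loss of an internal gene product, with the parent as control.

If the gene persists in every resolved clone, it may be essential, so retry with a complementing copy present.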